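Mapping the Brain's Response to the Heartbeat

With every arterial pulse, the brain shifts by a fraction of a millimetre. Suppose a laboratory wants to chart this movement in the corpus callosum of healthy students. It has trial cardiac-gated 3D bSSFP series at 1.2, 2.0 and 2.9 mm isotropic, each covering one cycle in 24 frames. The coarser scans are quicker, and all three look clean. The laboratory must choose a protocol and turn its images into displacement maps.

Phase-based optical flow suits this task, and the crucial decision is voxel size. Choose 1.2 to 1.8 mm, here the 1.2 mm protocol, and use it for everyone.

One might expect larger voxels merely to understate motion. They can instead inflate it, even when matrix size and physical smoothing agree. The method interprets intensity changes as movement, and a voxel containing both tissue and cerebrospinal fluid may fluctuate for other reasons. This explanation is unproven, and the bias has no known correction factor. Before combining resolutions, image one person repeatedly at each and judge the differences against repeatability.

The calculation has five stages.

1. Bring all volumes to a shared matrix, which determines the filters. Image padding leaves voxel spacing intact, whereas k-space padding alters it.
2. Apply a six-orientation complex steerable pyramid to every frame. Each response R has an amplitude A and a phase φ.
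3. Tile the cycle five times for sharper temporal filtering, and preserve harmonics one through four of the heart rate in the phase changes Δφ.
4. Evaluate the spatial gradient ∇φ = Im(conj(R)∇R)/A². Differentiate the demodulated response, then reinstate the carrier term analytically.
5. Minimize Σ W·A²(∇φ·u − Δφ)² for displacement u, summing over orientations, the two finest levels, and a Gaussian window W. Begin at σ = 6 mm, here five voxels, and scale u by voxel spacing.

Tune by amplifying each level and frequency band alone, retaining those that move coherently. Enlarge σ until the map is stable, then freeze the settings.

Note each heart rate and examine the raw frames for whole-image flicker, as either can affect amplitude. Exclude structures travelling beyond 1.5 voxels, such as the basilar artery, where linearization breaks down. Verify magnitudes with DENSE or time-integrated phase-contrast velocity, because the result is only apparent displacement. In the aqueduct, a plausible waveform can be roughly tenfold too small. Neither these settings nor the resolution bias should be presumed to hold for other contrasts, breathing motion, or direct displacement encoding.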